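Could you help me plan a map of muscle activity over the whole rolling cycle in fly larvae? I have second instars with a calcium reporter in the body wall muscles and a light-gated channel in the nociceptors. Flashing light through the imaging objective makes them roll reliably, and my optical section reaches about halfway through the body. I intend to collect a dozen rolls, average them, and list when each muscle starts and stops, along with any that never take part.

Your recordings will come from a wave of contraction traveling around the larva. Muscles shorten on entering the inner curve of the C-bend and relax on emerging, and a half-depth section captures just one of these events. Because larvae roll toward nociceptive input, your flash tends to determine which. Expect contraction in about 80% of rolls. Averaging a dozen would give you mainly a map of recruitment, with little information about stopping.

1. Settle the trigger first, since it matters most. Keep your present one for onsets. For relaxation, allow about six rolls per usable movie, or drive the downstream Goro command neurons, which can provide both views.
2. Acquire at about 60 frames per second, as one turn lasts around 1.6 seconds.
3. Label each roll as clockwise or counterclockwise and, independently, as contracting or relaxing. Publish the counts before exclusions and keep the two views apart. Directions can be balanced while phases are lopsided.
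4. Accept a muscle as active only if it brightens and shortens. Track ΔF/F in a few recognizable muscles to confirm that it climbs toward the bend.
5. Put rolls on a common axis with phase = (t − t0)/T. Here t0 is when the ventral midline of a middle segment is centered, and T is the interval until it is next centered.
6. Take start times from contracting views alone. Do not read a stop time from a muscle merging into the bend.
7. Confirm that homologous muscles fire almost together across segments, in ventral-to-dorsal order on one side and the reverse on the other. Opposite rolls should be mirror images.

Replace your list of nonparticipants with muscles "undetected in the visible phase." Transverse muscles, for instance, can look silent during contraction yet brighten near the stretched side in relaxing views.

The 80% figure rests on one preparation, and the idea that nearer nociceptors are driven harder remains unproven. Count your own phases early, and count again if you change the trigger or illumination.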